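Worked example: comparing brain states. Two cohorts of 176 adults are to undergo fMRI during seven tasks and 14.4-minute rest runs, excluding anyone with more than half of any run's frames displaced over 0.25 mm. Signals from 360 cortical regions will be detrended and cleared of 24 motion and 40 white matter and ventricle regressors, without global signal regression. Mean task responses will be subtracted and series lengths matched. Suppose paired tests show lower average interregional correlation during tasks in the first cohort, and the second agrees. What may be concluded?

Head movement is the first alternative to consider, because people often move more at rest and shared artefact can raise correlations. The exclusion rule is lenient, but the 24 motion terms and 40 tissue regressors should remove much of this. Residual motion would have to differ consistently between states and survive both corrections to explain the whole effect. It is more likely to alter its size, which can be checked by relating each person's correlation difference to their motion difference.

Breathing and drowsiness also change during long rest runs, and a second cohort would share those influences. White matter and ventricle signals capture part of the respiratory contribution, although not all. Drowsiness is partly a real difference in brain state. These factors limit claims about mechanism without undoing the measured contrast. Global signal regression would not settle the matter, since it forces average correlation towards zero and removes much of the quantity being compared.

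Subtracting task responses could also remove some background fluctuation, but with many more frames than fitted parameters, it should reduce covariance and variance roughly together and change correlation little. It appropriately removes the correlation produced by simple coactivation, while matched lengths make the estimates comparable.

The supported conclusion is that ongoing cortical BOLD fluctuations are, on average, less correlated during these tasks than at rest, and that this replicates. It is consistent with task engagement suppressing shared spontaneous activity. It does not establish that every connection weakens, that regions communicate less, or that the entire difference is neuronal.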